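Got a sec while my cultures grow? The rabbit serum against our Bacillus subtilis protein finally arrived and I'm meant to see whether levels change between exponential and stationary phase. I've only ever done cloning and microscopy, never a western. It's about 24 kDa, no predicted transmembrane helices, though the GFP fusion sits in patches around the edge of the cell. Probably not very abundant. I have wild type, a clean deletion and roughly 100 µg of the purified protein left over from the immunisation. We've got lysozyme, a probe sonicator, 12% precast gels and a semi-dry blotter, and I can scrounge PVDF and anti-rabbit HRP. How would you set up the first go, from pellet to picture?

I'd use the first blot to test the serum, running wild type and deletion from both phases, plus 1 and 10 ng of purified protein. Harvest about 5 OD units at OD600 0.5 and two hours into stationary phase, then wash and freeze the pellets.

Resuspend in 200 µl Tris-buffered saline with EDTA, protease inhibitors and 1 mg/ml lysozyme. Incubate for 15 minutes at 37 °C, then sonicate on ice. Check lysis under the microscope, as stationary cells are tougher. Add reducing Laemmli without clearing the lysate, since your patchy protein might pellet. Heat half of each lysate for five minutes at 95 °C and leave half at room temperature for 15 minutes. Boiling can erase the band of some membrane-associated proteins, even without transmembrane helices, though yours may be fine.

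Promptly load 15 µl of each beside a prestained ladder and run at 150 V. Wet the PVDF in methanol, then transfer buffer, place it on the gel's positive side, and transfer at 15 V for 30 minutes. Photograph a Ponceau stain as your loading control, because housekeeping proteins can change with phase.

Block for an hour in 5% milk/TBST, then add serum at 1:2000 overnight at 4 °C and secondary at 1:10,000 for an hour, with three ten-minute TBST washes after each. You'll also need ECL substrate. Image from seconds to minutes, avoiding saturation.

Look for a band near 24 kDa absent from the deletion, and keep boiling in future unless unheated works better. If the band is faint, try 1:500 serum. If it's messy, try 1:10,000 or preadsorb with deletion lysate.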